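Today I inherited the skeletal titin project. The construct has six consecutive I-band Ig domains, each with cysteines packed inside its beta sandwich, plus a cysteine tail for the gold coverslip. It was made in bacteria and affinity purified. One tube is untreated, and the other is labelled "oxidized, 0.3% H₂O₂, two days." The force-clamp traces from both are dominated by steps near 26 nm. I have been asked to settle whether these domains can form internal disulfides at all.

Traces like these arise when a protein is purified reduced and its fold then shelters the cysteines, probably by excluding the oxidant. Buried pairs can sit in peroxide for days and mostly remain thiols, so they still unfold to full length. I therefore cannot conclude that these domains are unable to bond. They need a catalyst first.

I will take the untreated stock, exchange away any reductant or chelator, and hold some back as a control. The rest gets 1 mM CuCl₂ together with 0.3% peroxide overnight. Six different domains may not react equally, so I will try both 4 °C and room temperature.

The tail will oxidize as well. To recover it for gold attachment, I will give the samples 20 mM TCEP on ice for 30–60 minutes, which should spare well-buried bonds. Gel filtration into 10 mM HEPES pH 7.2, 150 mM NaCl and 1 mM EDTA follows. That profile and an intact mass will tell me whether the treatment caused aggregation or side-chain damage.

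Before recording, I need a table of every possible pairing, taking off about 0.4 nm of contour length for each trapped residue and converting to extension at my clamp force. Between 100 and 170 pN, a B–G bond should turn 26 nm into about 6 nm, and a B–F bond into about 10 nm.

My estimate for each sample will be short unfolding steps over total unfolding steps. Late steps near 4 or 17 nm stay out of both counts, because they reflect rearrangement by a third cysteine. The pulse must also be strong and long enough to open reduced domains, or I will favor the potentially weaker oxidized ones.

The recipe has only a few titin constructs behind it, so my control matters. Success would show that these bonds can form, without establishing which exist in muscle.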